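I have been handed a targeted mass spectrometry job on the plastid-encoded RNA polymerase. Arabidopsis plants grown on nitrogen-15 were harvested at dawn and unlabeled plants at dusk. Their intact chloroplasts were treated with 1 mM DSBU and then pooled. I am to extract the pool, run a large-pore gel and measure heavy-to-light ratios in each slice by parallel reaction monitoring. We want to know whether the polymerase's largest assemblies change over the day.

My instinct is digitonin, but these organelles were linked before extraction, so much of the material would stay in the pellet. Dodecyl maltoside would mainly release things below 2 MDa. Neither isotope ratios nor sensitive acquisition can rescue assemblies that never reach the gel. I need SDS, and the covalent links can do the holding.

I will add one volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature, I will spin for two minutes at 20,000 × g and load 20 µg chlorophyll equivalents. Coomassie stays out entirely, and the cathode buffer gets 0.1% SDS. I will ramp to 100 V over 45 minutes, then to 460 V over 18 hours.

I should monitor the whole lane, since the polymerase can run far above its usual 1 MDa in SDS without truly being larger. I also need an unlinked SDS control and a check that its subunits comigrate, because the evidence for this approach is limited.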